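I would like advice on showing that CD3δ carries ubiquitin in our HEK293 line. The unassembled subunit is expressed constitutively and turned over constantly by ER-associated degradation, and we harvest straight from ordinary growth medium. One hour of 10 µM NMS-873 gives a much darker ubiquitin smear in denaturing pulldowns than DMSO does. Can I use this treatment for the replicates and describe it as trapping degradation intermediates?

Yes, keep the treatment. Inhibiting p97 can backfire when it precedes a stimulus that demands a quick burst of ubiquitylation, probably because free ubiquitin has run low by then. Results on that differ among labs, so check drug timing against vehicle if you ever add such a trigger. Your CD3δ is modified continuously, however. Its conjugates are already forming when the drug goes in, and blocking their extraction should make them accumulate.

Run at least three independent pairs of DMSO and inhibitor cultures. Add N-ethylmaleimide at lysis to stop deubiquitylases, and retain the denaturation step so that associated proteins do not contribute to the smear. Include parental cells as a pulldown background control.

Using unsaturated exposures, divide the smear intensity by recovered CD3δ and normalize to the matching DMSO sample. A reproducible increase supports your reading that ubiquitylated CD3δ builds up when p97 cannot remove it. A cycloheximide chase showing slower loss of the subunit would strengthen the link to degradation.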